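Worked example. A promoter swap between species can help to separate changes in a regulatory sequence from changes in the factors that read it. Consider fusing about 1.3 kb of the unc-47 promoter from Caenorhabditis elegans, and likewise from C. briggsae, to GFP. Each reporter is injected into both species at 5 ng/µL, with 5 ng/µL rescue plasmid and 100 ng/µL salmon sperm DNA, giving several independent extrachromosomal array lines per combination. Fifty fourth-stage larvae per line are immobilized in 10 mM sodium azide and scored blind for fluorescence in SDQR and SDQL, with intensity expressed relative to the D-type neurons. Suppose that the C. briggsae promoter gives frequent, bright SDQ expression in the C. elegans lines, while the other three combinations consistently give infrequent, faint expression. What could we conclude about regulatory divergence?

Your four combinations let you change the promoter and the host separately. Within C. elegans, the two promoters meet the same factors but behave differently, which points to a difference in cis. The C. briggsae promoter also behaves differently in the two hosts despite having the same sequence, which points to a difference in trans.

The main alternative is that the arrays produce the pattern, since they vary in copy number, are lost mosaically and sit outside normal chromatin. To mislead you, however, those effects would have to favour SDQ in just one combination, consistently across independently formed lines. Chance differences in copy number or loss should instead scatter the lines within each combination. Normalizing to the D-type neurons absorbs much of the variation in overall dosage, and the dilute reporter in complex carrier DNA reduces repeat-driven silencing. A general tendency of C. elegans to express arrays more strongly should also lift its own promoter. Arrays could affect the exact frequencies, but they are unlikely to create this pattern.

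I would also consider whether dimmer D-type neurons could inflate the ratio. That would require a large drop confined to one combination, and it would not explain why SDQ is visibly fluorescent in more animals.

You can reasonably conclude that both the promoter and the factors acting on it have diverged, and that their effects interact. Because each promoter gives similarly weak SDQ expression in its own species, the result supports compensatory coevolution, in which the output is conserved while the underlying regulation changes. The C. briggsae promoter's mismatch with the C. elegans environment exposes that hidden divergence, and the reciprocal swap need not misbehave for the inference to hold. The conclusion applies to these 1.3 kb fragments in SDQ, and it does not identify the sites or factors involved or show that selection drove the changes.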